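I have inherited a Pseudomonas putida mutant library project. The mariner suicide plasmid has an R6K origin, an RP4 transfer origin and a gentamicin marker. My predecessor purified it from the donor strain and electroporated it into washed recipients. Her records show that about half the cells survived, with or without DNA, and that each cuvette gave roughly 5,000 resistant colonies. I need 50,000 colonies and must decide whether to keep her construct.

Blaming those deaths on the vector would send me into needless cloning. RP4 suicide plasmids do have a weakness: they lack entry exclusion, so surplus donors can kill recipients through repeated mating unless the incoming DNA expresses trbK. But that requires live donors, and her cuvettes received purified DNA. Equal losses without DNA point to the pulse and handling, which trbK cannot help. I will keep the construct, run twelve electroporations to leave some margin, pool the selected colonies and count distinct insertions as usual.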